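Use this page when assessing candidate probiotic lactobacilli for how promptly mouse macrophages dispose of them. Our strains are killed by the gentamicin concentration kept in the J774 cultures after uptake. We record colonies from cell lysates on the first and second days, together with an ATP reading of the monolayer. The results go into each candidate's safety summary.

A quick reading could declare a strain destroyed when it actually left the macrophages alive and died in the gentamicin. Normal ATP values do not exclude this. Whether lactobacilli often exit is uncertain, so measure it.

1. Count a starting lysate, L0, after the initial high dose to give each strain its own reference.
2. Wash each harvest well twice, culturing the final wash to expose residual bacteria.
3. Give it two hours without antibiotic to spare anything emerging. Never extend this overnight, because outside growth would swamp the count.
4. Culture the complete medium for S and the lysed monolayer for L, so both compartments are represented.
5. Follow each strain in macrophage-free assay supernatant by repeated plating or microscopy, because turbidity misses early multiplication. Cut the two hours if it divides sooner.
6. Enter L/L0, S/(S+L) and (S+L)/L0 for several harvests, since one cannot capture earlier losses. Write "consistent with clearance" only when both retention and release are low.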